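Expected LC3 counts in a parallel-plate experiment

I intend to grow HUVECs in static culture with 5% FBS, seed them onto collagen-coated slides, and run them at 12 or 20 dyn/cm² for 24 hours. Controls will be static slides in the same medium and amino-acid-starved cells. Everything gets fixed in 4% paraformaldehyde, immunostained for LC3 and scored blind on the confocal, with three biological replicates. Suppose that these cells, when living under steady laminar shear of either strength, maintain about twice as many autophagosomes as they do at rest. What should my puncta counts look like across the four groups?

LC3 puncta reflect the autophagosomes present at the moment of fixation, so the counts should follow whatever level the cells are maintaining at 24 hours. The abrupt move from static culture into flow could provoke a burst of autophagy, but autophagosomes turn over in roughly tens of minutes to a few hours. Those made at onset would be long gone, and by 24 hours HUVECs are typically aligned and largely adapted to laminar flow. A brief start-up response is therefore unlikely to add much to your counts.

Expect static slides to be lowest, with a few puncta per cell against diffuse staining. Both shear groups should average about twice the static count and be similar to each other. If static cells average 5, for illustration, you would see about 10 at both 12 and 20 dyn/cm². Starved cells should also be clearly above static, often as high as the sheared cells or higher, depending on how long you starve them. Individual cells will vary widely, but the replicate means should run about 1:2:2 for static and the two shears, with starvation elevated too.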